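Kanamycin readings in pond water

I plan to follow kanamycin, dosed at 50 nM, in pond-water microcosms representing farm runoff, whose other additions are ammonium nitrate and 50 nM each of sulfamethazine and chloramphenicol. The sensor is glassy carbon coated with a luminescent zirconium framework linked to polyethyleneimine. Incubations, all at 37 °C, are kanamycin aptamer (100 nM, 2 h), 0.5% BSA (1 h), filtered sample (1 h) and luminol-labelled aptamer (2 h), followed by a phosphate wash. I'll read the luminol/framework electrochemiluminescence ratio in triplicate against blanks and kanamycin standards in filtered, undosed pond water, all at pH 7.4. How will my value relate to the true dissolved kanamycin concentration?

Your format comes from sandwich assays for proteins, which are large enough to hold two binding partners and stay bound through washing. Kanamycin is only about 484 Da, so neither property is guaranteed. It does have several amino groups available for contacts, but whether your aptamer pair retains enough label is something the standards will reveal. Poor pairing would give a flat or shallow curve, and would affect standards and samples alike.

Aptamer binding is also usually characterised in clean buffer, whereas pond water contains divalent ions, nucleases and humic matter that can bind kanamycin or foul polyethyleneimine. These could appreciably distort a buffer calibration, but your standards share the water, filtration, pH and incubations. A bias would require the microcosms to diverge substantially from that water, as in a heavy bloom.

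The remaining difference is your additions. Sulfamethazine and chloramphenicol are structurally unlike aminoglycosides, and at equal concentration they would need roughly 10% cross-reactivity to shift the result by 10%, which is unlikely. Ammonium nitrate at runoff levels should compete only weakly for binding, and it is washed away before it could affect light emission.

Provided your standards give a usable curve bracketing the samples, I expect your value to approximate the true dissolved kanamycin concentration, with no substantial bias in either direction. It should be near 50 nM initially, less any rapid sorption. Lower readings later would most likely reflect real degradation or binding to particles removed by filtration.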